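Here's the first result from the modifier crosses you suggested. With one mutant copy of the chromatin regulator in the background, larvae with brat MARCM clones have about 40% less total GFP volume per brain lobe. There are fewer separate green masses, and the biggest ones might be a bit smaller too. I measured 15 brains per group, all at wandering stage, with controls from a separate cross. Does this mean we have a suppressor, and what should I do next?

You have a candidate, but I wouldn't call it a suppressor yet. The clearest change is fewer masses, so my first suspicion is that fewer clones were induced. Separate crosses can differ in heat shock, age at induction or background, and a chromatin regulator could itself reduce hs-FLP expression or recombination. Because brat tumours arise from only eight type II neuroblasts per lobe, one fewer hit can change total volume considerably.

Some masses may also be heterozygous lineages whose neuroblast silenced GAL80. One mutant copy of certain chromatin regulators makes this rarer, which could lower your count without affecting tumours, though it would explain lost small masses better than smaller large ones.

Real suppression is the next possibility, with fewer clones becoming tumours or each growing more slowly. The slightly smaller large masses don't establish that, since neighbouring clones merge more often when there are more of them. The modifier could also weaken GAL4-driven GFP or change the time to wandering, and hence the time available for growth.

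The most useful next experiment is to make wild-type clones with and without the modifier, alongside a repeat of the brat clones. Arrange the crosses so that carriers and non-carriers are siblings, distinguished by a larval marker, preferably without a balancer in the controls. Collect larvae over four hours, heat shock them together about a day after hatching, and dissect at fixed times, say 48 and 72 hours later. Shorten the shock until most lobes have no more than one type II clone. Leave some of each genotype unshocked to count background clones, whose share rises as induction falls.

Stain for Deadpan and Asense, and verify clones by loss of Brat or of a GAL4-independent marker on the GAL80 arm. Then score blind for clone number, volume per clone and Deadpan-positive, Asense-negative cells per clone. Aim for 15 to 20 brains per group across three independent crosses. While those grow, check individual mass volumes and GFP intensity in your existing stacks.

If wild-type clones are also rarer and individual brat clones are unchanged, the effect is on induction or labelling. If both kinds shrink proportionally, it is a general growth effect. Fewer ectopic neuroblasts per verified brat clone, with normal wild-type clones, is the result you want. Confirm that with a second allele or rescue, and with brat RNAi in type II lineages, which takes FLP and tub-GAL80 out of the experiment.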